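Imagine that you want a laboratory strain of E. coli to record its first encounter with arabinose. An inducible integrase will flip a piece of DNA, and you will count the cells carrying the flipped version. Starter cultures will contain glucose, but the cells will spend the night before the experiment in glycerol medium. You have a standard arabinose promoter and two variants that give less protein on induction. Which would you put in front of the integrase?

Many of you will pick the weakest, expecting it to do the least while switched off. But you know only what it does while switched on.

Budding yeast offers a warning. With single-copy reporters in W303, the shortened GALL promoter gives about fifty times less induced output than full-length GAL1, yet it leaks more in raffinose. In glucose, both are tight. So yeast workers should use one copy of GAL1 for a raffinose-to-galactose switch and keep their stocks on glucose. That doesn't tell us the order of our bacterial promoters, but it gives us good reason to check.

First, have each candidate drive the same fluorescent protein at the same chromosomal site, and verify that there is one copy. Leave off any degradation tag, because a reporter that is quickly destroyed can hide the trickle you are looking for.

Second, and this matters most, grow them to steady state in the very glycerol medium where they will wait for arabinose. A reading in glucose tells you about the starter culture alone.

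Third, grow reporter-free cells in that medium and subtract their fluorescence from every reading.

Fourth, fully induce the standard promoter driving that reporter, keeping the cells in log phase until the signal levels off. Subtract the matching background, and divide each candidate's corrected leak by this one number. Now they share a scale.

Finally, put in the integrase. A brief burst can flip a cell for good while barely moving average fluorescence, so count flipped cells after the glycerol growth and again in an uninduced control at your last time point. If there are too many, try shortening the glycerol stage first, and then a second control over the protein itself.

Give the job to the promoter that leaks least in glycerol while still flipping cells efficiently when you add arabinose.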